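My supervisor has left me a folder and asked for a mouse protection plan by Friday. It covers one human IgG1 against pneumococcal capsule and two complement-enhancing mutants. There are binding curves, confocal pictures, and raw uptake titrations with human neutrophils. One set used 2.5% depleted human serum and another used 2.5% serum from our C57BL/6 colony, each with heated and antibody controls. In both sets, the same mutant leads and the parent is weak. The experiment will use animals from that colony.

Can I believe that the parent is this far behind? The time to doubt it is when the only evidence comes from human serum. A wild-type IgG1 can do much better with mouse complement, and then the animal experiment shows a smaller gap than everyone expected.

Here the folder already includes serum from the mice we will use, and the parent is weak in that too. There is no missing species comparison, so I will take the ranking at face value and write the usual plan.

First I will check that binding is equal and that the confocal pictures show bacteria inside the neutrophils. For each serum, the no-antibody and irrelevant-IgG1 wells should be low, and heating at 56°C for 30 minutes should have removed the complement-dependent uptake.

Next I will plot raw mean neutrophil fluorescence against concentration. Within each serum, I will pick an uptake level on the mutant's rising curve and divide the parent concentration that reaches it by the mutant concentration that does. If the parent never reaches it, its top concentration gives me a lower bound.

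The mouse curves decide which mutant goes into animals, and the human curves indicate its clinical promise. They agree, so the leading mutant is my choice. I will schedule the routine confirmation in 5% normal human serum to see that it still works among natural antibodies.

For the animals, I will propose an irrelevant-IgG1 group, a mutant group, and parent groups at the mutant's dose and about three times higher. Even mouse serum is not a validated predictor of protective dose, so those groups will measure the real gap. I will record bacteremia and survival, since lung counts at 24 hours may not separate the antibodies, and analyze males and females separately. I can write this up without ordering another screen.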